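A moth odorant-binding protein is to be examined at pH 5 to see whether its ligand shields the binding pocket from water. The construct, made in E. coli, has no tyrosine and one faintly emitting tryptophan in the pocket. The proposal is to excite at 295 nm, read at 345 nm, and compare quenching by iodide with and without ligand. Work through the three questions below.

**1. What is the standard analysis, and where is it vulnerable?**

One normally subtracts buffer, plots unquenched intensity divided by quenched intensity against iodide concentration, and reads a shallower slope as greater shielding. This credits all the remaining light to the pocket tryptophan, although a buffer blank cannot remove emission brought in by the protein preparation. If the tryptophan contributes T and other emitters contribute B, the measured ratio is (T0 + B0)/(T + B), where zero denotes no iodide. When T is faint, even a small B can alter the slope.

**2. Do the low pH and lack of tyrosine make a further control unnecessary?**

No. In the BLUF domain of the photoreceptor AppA, 295 nm light produces substantial emission near 345 nm after every tryptophan has been replaced. Ionized tyrosine is the favoured explanation, but a co-purified protein containing tryptophan could produce the same light. The moth experiment excludes only the first source.

The essential control is a variant with the pocket tryptophan replaced. Measure it beside the original protein and buffer, with and without ligand, at identical protein concentration, pH and settings. If its emission above buffer is negligible relative to the original's, use the standard analysis.

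**3. What should be done if that variant emits?**

Repurify it first. If the signal disappears, suspect a contaminant, purify both proteins by the improved route, and repeat the comparison. A pH titration to look for ionized tyrosine has little purpose in a construct that has no tyrosine.

If background persists, the next thing to try is 7-azatryptophan in the pocket, incorporated using an E. coli strain unable to make tryptophan. Excite at 310 nm and detect at 380 nm, where the labelled AppA domain gives a clear band and the unlabelled domain gives none. Scan unlabelled moth protein at those settings and test ligand binding by the labelled version. If the first gives no band and the second binds normally, run the iodide series on the labelled protein.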